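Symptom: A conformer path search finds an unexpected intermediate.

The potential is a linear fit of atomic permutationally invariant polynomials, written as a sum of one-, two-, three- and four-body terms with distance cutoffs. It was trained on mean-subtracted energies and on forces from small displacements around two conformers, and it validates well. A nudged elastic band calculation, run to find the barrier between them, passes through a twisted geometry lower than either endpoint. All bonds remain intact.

Likely cause: Suspect the energy reference. As in ACE, these interaction terms vanish for separated atoms, so a mean-based one-body term says that atomization costs nothing. The fit builds no deep binding well, and the surface can sag in unsampled regions, even during a simple twist.

Remedy: First recompute the twisted geometry with your reference method. If the dip is false, calculate each element's free-atom energy E0(Z) in its ground spin state with the training settings. Lock the one-body terms to those values. Refit to forces and E_total − Σ N_Z E0(Z), where N_Z is the number of atoms of element Z. Targets should be several eV per atom below zero. Switch off centering and any fitted intercept, and pass raw energies if the code removes E0 itself.

Verification: Validation errors may rise slightly, which is no reason to revert. The remedy rests on only a few molecular scans, so compare the new path with reference calculations. The barrier may be overestimated. If dips persist, strengthen the smoothness regularization or add data along the path.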